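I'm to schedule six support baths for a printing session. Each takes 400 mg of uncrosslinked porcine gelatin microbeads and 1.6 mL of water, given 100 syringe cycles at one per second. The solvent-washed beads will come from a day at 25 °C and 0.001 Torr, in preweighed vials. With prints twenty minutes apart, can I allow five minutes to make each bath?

My timetable assumes that a powder is ready as soon as liquid touches it. But the way a solid is dried can alter how fast it wets again, and a short, fixed routine won't wait for it.

For these beads the direction is known: high vacuum slows hydration and gelation, even at room temperature. My early strokes would probably be spent on surfaces that can't yet bond. I'd get soft baths, and might blame sagging prints on the ink.

So five minutes won't do for this powder. I'll put each portion in its water 60 minutes before mixing, staggering the starts by twenty minutes so that all six rest equally. To make baths on demand, I'll need beads dried for 24 hours at atmospheric pressure, 25 °C and about 25% relative humidity, then sealed with no vacuum finish.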